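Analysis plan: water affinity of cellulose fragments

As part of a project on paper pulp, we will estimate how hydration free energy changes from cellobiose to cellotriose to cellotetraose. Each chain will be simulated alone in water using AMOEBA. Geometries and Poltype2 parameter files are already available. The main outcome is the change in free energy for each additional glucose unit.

Oxygen quadrupoles help describe the lone pairs that accept hydrogen bonds, so any weakening accumulates with hydroxyl count. The conventional 0.7 multiplier, developed for small alcohols, would erase roughly 3 kcal/mol of favorable hydration per added residue, directly biasing our outcome.

We will therefore use full gas-phase oxygen quadrupoles. Before simulating, we will audit each file against the unscaled values and divide any reduced components by the applied multiplier, adding no hydrogen scaling. Experimental references are uncertain, and conclusions will cover dilute chains only, since this choice worsens diffusion in concentrated glucose.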